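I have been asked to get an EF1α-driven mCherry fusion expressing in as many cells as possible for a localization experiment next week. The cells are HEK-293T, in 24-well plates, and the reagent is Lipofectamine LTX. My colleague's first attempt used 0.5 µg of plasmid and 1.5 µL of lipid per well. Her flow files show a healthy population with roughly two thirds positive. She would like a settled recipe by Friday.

Is there any reason to distrust the ordinary DNA dose? There would be in a line such as PC-3, which takes up plenty of plasmid and responds by making interferon. In such cells, a standard dose can be well past the optimum, probably because DNA sensing suppresses expression. There I would hold the lipid constant, cut the plasmid tenfold or more, and leave out carrier.

But these are HEK-293T cells. They barely express cGAS, STING or IFI16, so there is little of that response to relieve and little reason to expect a large cut in DNA to give more positive cells. The usual optimization within the manufacturer's range is the right job.

1. I will seed healthy, low-passage cells the day before, aiming for about 70% confluence at transfection.
2. I will check the concentration and purity of the plasmid and use one preparation throughout.
3. I will keep DNA at 0.5 µg per well and compare 1, 1.5, 2 and 2.5 µL of LTX in triplicate. That includes my colleague's condition as a reference. Untransfected and lipid-only wells will set the gate and reveal reagent toxicity.
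4. I will form the complexes in serum-free medium, incubate them as the product sheet directs, and add them gently, since these cells detach easily.
5. At 24 and 48 hours, I will measure the mCherry-positive fraction, brightness and viable count in parallel plates. I will also look under the microscope, because a very highly expressed fusion can end up in the wrong compartment.
6. I will choose the smallest lipid volume that gives the best positive fraction with healthy cells.

If none of the new conditions clearly improves on hers, she can keep her recipe. Either way, Friday's protocol will use a standard DNA dose and a conventional amount of lipid.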